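In vertical hopping-mode scanning ion conductance microscopy (SICM), bare upright needles can vanish from the image. This happens with porous silicon needles about 4 µm tall, with 50 nm tips and near-vertical walls, at 200 nm per pixel. Electron microscopy and scans with a tilted pipette both show such needles. If you expect sharp features merely to look broadened, you could read a flat scan as proof that they are absent or destroyed.

Detection likely depends on how the needles are oriented to the pipette. The pipette senses little sideways, and one possibility is that a nearly parallel wall reduces the current too little to reach the setpoint. This explanation is unproven, and the pipette could also miss the tips and then push past, bend or break the shafts. Either way, tilt by default when you need to see such features.

1. Set the pipette and its hopping axis to about 33° above the substrate. This angle fits under a water-immersion objective but is not necessarily best for detection. Each scan shows only the faces turned toward the pipette. Tilting also adds noise, which at 45° is two to three times that of vertical scans.
2. Allow room for the hops. As planning estimates, height H and angle θ require hops above H/sin θ and give shadows of H/tan θ. For 4 µm needles at 33°, hop more than 7.3 µm and expect shadows of about 6 µm, which can hide neighbours' lower shafts.
3. Process the image before interpreting shape, because needles look like steps in raw tilted scans. Slope correction followed by rotation is a workable recipe, although the accuracy of the resulting heights and widths is unproven.
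4. If you need vertical scans, check a spare cell-free patch of known height first. Scan it vertically with your intended settings, ideally pixels of 25 nm or less and the smallest stable current drop as the setpoint. Then compare it with untouched neighbours by tilted scanning or electron microscopy. If the needles register at full height and remain intact, use exactly those vertical settings. If they are missing, too short or damaged, tilt the pipette.

Tilting also reveals the side faces of stereocilia, neuronal cell bodies and cardiomyocyte ends that vertical scans leave unresolved. Whole features do not always vanish, however, since vertical scans show stereocilia bundles, some cell-covered needles, and needles that look bent or broken. For other materials, pipettes or settings, run the check before trusting a flat image. When a vertical scan shows nothing where steep features should stand, scan a fresh patch with a tilted pipette before concluding that they are gone.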